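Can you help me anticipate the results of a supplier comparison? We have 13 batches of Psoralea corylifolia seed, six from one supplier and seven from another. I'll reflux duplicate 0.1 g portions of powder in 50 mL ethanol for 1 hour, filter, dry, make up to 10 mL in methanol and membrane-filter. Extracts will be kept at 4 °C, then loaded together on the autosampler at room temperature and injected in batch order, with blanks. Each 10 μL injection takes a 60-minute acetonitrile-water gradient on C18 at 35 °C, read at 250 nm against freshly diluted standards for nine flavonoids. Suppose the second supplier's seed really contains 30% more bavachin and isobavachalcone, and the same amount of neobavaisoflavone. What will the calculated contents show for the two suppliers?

I count 26 extracts at an hour each, so the sequence takes roughly 30 hours with blanks and re-equilibration. If batch order groups the suppliers, the second supplier's extracts wait about 13–15 hours longer on average, and any drift could masquerade as a supplier effect.

Could degradation hide the difference? Erasing a ratio of 1.30 requires a 23% loss over that interval, which means a half-life of about a day and a half. Isobavachalcone can cyclise and bavachin can ring-open, but those reactions are slow in near-neutral methanol at room temperature. Bright light could isomerise the chalcone, though amber vials or a covered tray deal with that. I would expect a few percent at most, and a 2% differential loss only turns 1.30 into 1.27. Evaporation from capped, unpierced vials should be similarly small.

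I also wonder whether anything saturates. At roughly 1–10 mg/g per compound, I have 0.1–1 mg in 50 mL of ethanol, far below solubility limits. The final solutions are about 10–100 μg/mL, putting 0.1–1 μg on the column, a normal load that should preserve proportionality.

I therefore expect the second supplier's calculated bavachin and isobavachalcone contents to be about 30% higher, with neobavaisoflavone about equal, subject to ordinary variation among batches. Interleaving suppliers and reinjecting an early extract from a separate vial at the end would cheaply confirm this, but the planned sequence should give the right comparison.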